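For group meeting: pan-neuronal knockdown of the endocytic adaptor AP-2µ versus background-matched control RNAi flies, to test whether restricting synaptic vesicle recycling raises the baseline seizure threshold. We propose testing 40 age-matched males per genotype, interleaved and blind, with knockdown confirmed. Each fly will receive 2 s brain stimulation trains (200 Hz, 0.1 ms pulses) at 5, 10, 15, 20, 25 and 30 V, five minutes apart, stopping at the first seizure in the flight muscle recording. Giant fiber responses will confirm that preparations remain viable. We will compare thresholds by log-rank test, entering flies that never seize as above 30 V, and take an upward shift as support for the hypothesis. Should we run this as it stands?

If restricted recycling raises the baseline threshold, knockdown flies should seize later in the voltage series, and more should reach 30 V without seizing. The question is whether flies with an unchanged baseline could do the same.

Matching, interleaving and blinding deal with background, age and scoring bias. Treating non-seizing flies as censored above 30 V is appropriate, and the log-rank test can accommodate tied voltage steps. Giant fiber responses exclude dead preparations.

The ascending series is harder to dismiss. Each train contains 400 pulses, so a fly tested at 25 V has already received 1,600. Trains that cause no seizure can still drive substantial vesicle release, and AP-2 helps to rebuild functional vesicles after such activity. Five minutes may restore the controls, but nothing stated shows that it restores flies whose recycling has deliberately been impaired. The knockdown could start with a normal threshold, become progressively depressed by the early trains, and then resist the later ones. Because voltage and prior stimulation rise together, this would give the predicted shift, and neither more flies nor a different statistical test would separate the explanations. A surviving giant fiber response would not separate them either, since that pathway has a large safety margin and can transmit single volleys while other synapses remain depressed.

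A related risk lies in the readout. Pan-neuronal knockdown includes the flight motor neurons, whose terminals might fatigue during even one train and fail to relay a central seizure. A response obtained after recovery would miss that temporary failure.

Neither effect has been measured here, but both follow from the intended manipulation and both favour the hypothesis, so I would not run this as it stands. Give each fly just one train at a randomly assigned voltage and compare the curves of seizure probability, concentrating the voltages around the transition and recalculating the sample size for binary outcomes. In a separate subset of each genotype, confirm that the muscle follows direct motor neuron stimulation at seizure-like rates immediately after a train. A shift to higher voltages in previously unstimulated flies, with motor output intact, would support a raised baseline threshold for this stimulus.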